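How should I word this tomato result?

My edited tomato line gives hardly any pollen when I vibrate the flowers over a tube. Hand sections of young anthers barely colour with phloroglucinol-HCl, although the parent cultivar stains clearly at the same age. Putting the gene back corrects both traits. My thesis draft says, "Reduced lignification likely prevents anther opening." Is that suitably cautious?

Best answer: Even "likely" goes too far, because you have not looked at opening or at the pollen left behind. Your tube would be just as empty if the grains had aborted. The reagent mostly reports coniferaldehyde residues, so very pale anthers may still have lignin and open perfectly well. Restoring the gene could also be correcting two independent defects.

Take at least three plants of each line. Make toluidine blue sections from late buds through open flowers, and compare when the septum and stomium split. Then put undissected anthers in Alexander stain and look for purple, filled grains versus green, collapsed ones. Pollen held behind a closed or late-opening stomium supports a dehiscence defect. Normal slits with shrivelled contents mean abortion.

For the lignin claim, compare wall autofluorescence under 405 nm excitation at matched settings. If it persists, suspect a change in composition.

For now, write: "Weaker staining suggests altered lignin content or composition. The cause of low pollen release has not been determined."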